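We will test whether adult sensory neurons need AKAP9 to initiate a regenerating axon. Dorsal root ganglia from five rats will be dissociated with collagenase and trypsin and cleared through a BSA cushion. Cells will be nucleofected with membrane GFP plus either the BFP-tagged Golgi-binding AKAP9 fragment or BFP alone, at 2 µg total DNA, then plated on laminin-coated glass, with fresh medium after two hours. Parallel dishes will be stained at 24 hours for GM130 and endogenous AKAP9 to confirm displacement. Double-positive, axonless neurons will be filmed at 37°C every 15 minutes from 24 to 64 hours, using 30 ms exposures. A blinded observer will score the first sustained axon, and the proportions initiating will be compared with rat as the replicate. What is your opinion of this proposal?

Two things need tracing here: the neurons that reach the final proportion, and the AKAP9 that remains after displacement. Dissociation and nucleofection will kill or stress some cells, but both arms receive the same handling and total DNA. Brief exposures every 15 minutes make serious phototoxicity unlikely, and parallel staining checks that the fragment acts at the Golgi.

Will fragment-expressing neurons stay healthy until 64 hours, though? The design cannot tell us. Experimental results, though still sparse, suggest that this fragment reduces viability too much for long recordings, so dying cells would masquerade as failed initiation.

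The films should use CRISPR knockout, which also removes the protein instead of merely relocating it. First, nucleofect freshly dissociated cells with 1 µg of membrane GFP and 1 µg of BFP-marked Cas9 plasmid carrying an AKAP9 or non-targeting guide. Change the medium after two hours and film from 24 to 64 hours as planned. Stain parallel dishes at 48 hours to confirm depletion. Finally, score initiation blind among viable, initially axonless neurons for each rat, counting deaths separately to check that survival matches controls.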